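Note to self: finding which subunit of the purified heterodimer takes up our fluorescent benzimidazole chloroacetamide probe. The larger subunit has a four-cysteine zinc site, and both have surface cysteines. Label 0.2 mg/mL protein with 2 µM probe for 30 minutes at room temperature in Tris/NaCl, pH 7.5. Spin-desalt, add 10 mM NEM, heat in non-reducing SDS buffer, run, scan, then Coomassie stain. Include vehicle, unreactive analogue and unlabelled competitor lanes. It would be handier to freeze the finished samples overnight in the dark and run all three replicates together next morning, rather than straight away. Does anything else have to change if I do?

A chloroacetamide reacts with cysteine to give a thioether, which tolerates heating in SDS and will readily survive a night frozen. The question is therefore whether storage could put fluorescence on a subunit that had none, or hide labelling that was there.

Suppose the larger subunit lights up tomorrow. The misleading route to that result is that unfolding releases its four zinc-bound cysteines, which then react with leftover probe during the wait. But the probe starts at only 2 µM, desalting removes most of what is free, and 10 mM NEM goes in before heating. That is at least a 5,000-fold excess of a much faster thiol reagent, and also far more than the protein's cysteines at 0.2 mg/mL. Even probe carried through the column in a binding pocket would face that competition on release. NEM does hydrolyse in Tris, but capping will have happened before the tubes reach the freezer, and appreciable reversal overnight in frozen samples is implausible. The same capping prevents new disulfides from linking the subunits in non-reducing buffer. The unreactive analogue already covers noncovalent fluorescence, and the competitor tests whether uptake can be blocked.

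Suppose instead that the smaller subunit lights up, or neither does. The thioether will not migrate between chains, and darkness protects the fluorophore from bleaching. Proteolysis is unlikely in purified protein that has been heated in SDS and frozen. Freeze damage to the native fold no longer matters, because labelling is over. SDS comes out of solution in the cold but redissolves on ordinary warming for loading, and any substantial loss of one subunit would show in the planned Coomassie stain. None of these gives storage a credible way to change the assignment unnoticed.

The samples are being paused after the chemistry has been stopped, and running the replicates together will make their intensities easier to compare. Freeze the finished samples in the dark and run all three next morning, with nothing else changed.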